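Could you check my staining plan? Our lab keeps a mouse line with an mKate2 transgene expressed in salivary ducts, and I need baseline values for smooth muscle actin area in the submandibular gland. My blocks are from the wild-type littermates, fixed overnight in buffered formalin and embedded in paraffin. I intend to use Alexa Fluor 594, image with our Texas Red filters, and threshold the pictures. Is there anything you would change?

Your plan is fine. That dye causes trouble when the tissue expresses mKate2, because the protein can stay fluorescent in paraffin sections and add to the area seen through Texas Red filters. Your glands come from wild-type animals, which have no reporter, so go ahead with Alexa Fluor 594.

Dewax and rehydrate the sections, perform whatever retrieval your antibody requires, block, and stain them in one batch. Include a section without primary antibody to reveal autofluorescence and nonspecific secondary binding. Vessel walls provide a convenient internal positive control, and you should also see thin myoepithelial processes around the acini.

Pick an exposure that leaves the brightest staining unsaturated, and hold it constant. Set one threshold above the background of your no-primary section, then sample fields systematically across each gland. Decide beforehand whether vessels count toward your measurement, and exclude folds and tears.

For each field, divide positive area by tissue area. Average the fields within each mouse, and report the baseline with the mouse as the unit of replication.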